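How can a large change leave almost no trace? Faster splicing ought to alter the gradient of RNA along an intron, a stretch cut out of transcripts. Yet the gradient can look unchanged, probably because discarded introns remain in the preparation and slope the opposite way.

Hearing researchers face something similar when they use two nearly matching tones to isolate a patch of inner-ear cells. The cells respond vigorously, but their mistimed currents almost erase one another at the electrode. Adding unlike contributions hides both effects.

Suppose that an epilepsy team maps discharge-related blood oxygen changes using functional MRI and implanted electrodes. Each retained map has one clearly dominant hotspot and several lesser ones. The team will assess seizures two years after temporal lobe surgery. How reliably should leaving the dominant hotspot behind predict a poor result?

This time the contributions are patients. Those with no hotspot removed tend to do badly, whereas those with a lesser one removed often do well, perhaps because electrodes dim the signal where it matters. Nothing physically cancels, but counting them together can turn a strong warning into one that is wrong roughly a third of the time.

The team should reserve its warning for maps with no significant hotspot removed, and compare these with maps whose dominant peak was removed. Everything between should be reported as indeterminate. Laboratories disagree on this pattern, so the team should also check its own predictions with and without those intermediate cases.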